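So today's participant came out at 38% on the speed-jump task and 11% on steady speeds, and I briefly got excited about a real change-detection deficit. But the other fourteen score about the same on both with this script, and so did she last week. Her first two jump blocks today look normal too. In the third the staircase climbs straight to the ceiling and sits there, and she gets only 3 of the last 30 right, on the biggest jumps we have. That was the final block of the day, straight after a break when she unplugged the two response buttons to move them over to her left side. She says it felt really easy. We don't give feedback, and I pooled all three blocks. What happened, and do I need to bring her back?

She almost certainly swapped the buttons when she moved them, either in the sockets or by position. You probably don't need her back.

With two choices, someone who saw nothing would still get about 15 of 30. Getting 3 or fewer by guessing has a probability of about four in a million, whereas reversed buttons would make her score 27 of 30. Each correct judgment was logged as an error, so the staircase made the jumps bigger, which is why it felt easy. Without feedback she couldn't know, and pooling that block inflated her threshold to 38%.

1. If the rig is untouched, press each button and see what it registers. If the mapping is right, ask her which button meant what, since she may have reversed her fingers on changing sides. The remedy is the same either way.

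2. Exclude block three and refit the first two. I'd expect something near her 11% on steady speeds and last week's result. As it was the final block, her other data are unaffected.

3. As a check, flip the block three responses in a copy of the data and compare them with that fit. I'd leave them out of the final estimate, because trials at the ceiling say little about threshold.

4. Keep the raw file and record the exclusion, citing below-chance performance after the buttons were reconnected. Run the same block-by-block check on the other fourteen so that everyone is treated alike.

5. Before the next participant, restore the mapping and label the plugs, sockets and buttons. Start each block with a prompted press of each button and a few very easy trials, and have the script pause if the staircase stays at the ceiling for about ten trials.

Bring her back only if the two good blocks give an unstable fit or fall short of your protocol's minimum trial count. In that case, a short session with both tasks will do.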